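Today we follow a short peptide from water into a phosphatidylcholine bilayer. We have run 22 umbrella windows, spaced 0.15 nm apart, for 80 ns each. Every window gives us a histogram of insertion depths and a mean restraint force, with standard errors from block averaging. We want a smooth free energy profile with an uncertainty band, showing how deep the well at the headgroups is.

Fit both kinds of data with a Gaussian process, and learn the noise along with the kernel. You will be tempted to plug in your block errors, but they measure only sampling. Residuals also contain whatever the kernel cannot describe. Allow too little noise, and the length scale can collapse as the curve chases those residuals.

So build the value and derivative covariance K from w² exp[−(x−x′)²/(2ℓ²)], and set C = K + blockdiag(σf²I, σd²I), plus jitter. All histogram free energies share one unknown σf, and all mean forces share one unknown σd.

Remove the window offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each histogram value's window and is zero for forces. For observations y, add broad normal log priors on the four log parameters to the leave-one-out score, ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ]. Explore this with the No-U-Turn sampler and average the profiles.

Expect noise above your block errors. The evidence for this advice is narrow, so check that ℓ is not far below 0.15 nm, and compare with weighted histogram analysis where sampling is good.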